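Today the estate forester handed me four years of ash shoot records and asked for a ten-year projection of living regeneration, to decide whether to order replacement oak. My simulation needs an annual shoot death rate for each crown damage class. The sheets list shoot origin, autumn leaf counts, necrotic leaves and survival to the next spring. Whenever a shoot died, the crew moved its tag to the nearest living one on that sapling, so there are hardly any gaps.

Before calculating rates, I need to know where those tags ended up. On a failing sapling, the nearest living shoot is often a vigorous collar sprout. Such shoots can have little necrosis and very low mortality even though the tree is highly susceptible. Raw averages could then make decline appear to slow, and my projection would argue against oak that the estate needs.

The dilution follows from pooled mortality = (1 − f) × ordinary mortality + f × sprout mortality, where f is the sprout share. If a third of the tags have moved to sprouts that survive, my rate will be a third too low.

I will tabulate f by year and crown class, and provisionally separate shoots with more than 20 leaves. Support for that boundary is slight, so I will graph necrosis and death against leaf number and origin within plots and years. Ordinary shoots will supply the crown death rates, and a second run including everything will show whether the planting decision changes. I will not assume that sprouts stay healthy for a decade because they survive one winter.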